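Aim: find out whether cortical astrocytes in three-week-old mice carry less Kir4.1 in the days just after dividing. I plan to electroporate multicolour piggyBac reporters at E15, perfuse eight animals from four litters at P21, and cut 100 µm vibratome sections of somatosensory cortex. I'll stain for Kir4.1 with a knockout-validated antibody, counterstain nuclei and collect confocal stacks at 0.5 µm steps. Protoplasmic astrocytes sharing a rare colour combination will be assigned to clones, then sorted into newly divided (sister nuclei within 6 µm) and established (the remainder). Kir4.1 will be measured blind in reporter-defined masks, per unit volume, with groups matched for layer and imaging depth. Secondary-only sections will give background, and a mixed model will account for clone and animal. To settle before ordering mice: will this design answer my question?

The comparison depends on how many astrocytes have just divided at P21, relative to how many merely sit close to a sister. Cortical astrocytes do most of their local dividing in the first postnatal week, and proliferation is very low by the third. A pair born at P5 whose nuclei never moved far apart would pass your 6 µm rule sixteen days later. Shared colour indicates common ancestry, but neither colour nor spacing dates the division.

As a rough illustration, suppose 0.5% of astrocytes at P21 were born in the preceding three days, while 10% remain in close pairs from earlier divisions. Even if every new pair met your cutoff, only about one cell in twenty in the newly divided group would be new. A true 40% reduction in Kir4.1 would then appear as roughly 2%. A positive result could also mislead, because closely apposed sisters share territory and may differ lastingly in their ratio of soma to fine processes, which changes Kir4.1 per unit volume.

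The other risks look smaller. Antibody penetration and light loss vary across 100 µm, but matching imaging depth largely handles that. The knockout validation and secondary-only sections address specificity and background. Sectioning will separate some sisters, but should rarely split nuclei only 6 µm apart. Episomal dilution is not a concern, since piggyBac integrates.

I am fairly confident that the design risks measuring sister proximity rather than recent division, so I would make two changes. First, define new cells by EdU given over a known window, such as P17 to P20, and compare them with EdU-negative astrocytes in the same layers and animals. Second, count EdU-positive, reporter-labelled astrocytes in a small pilot before ordering the full cohort. If they are too scarce, as I suspect they may be, the experiment belongs around P7 to P10, and its conclusion would apply to that age rather than to three-week-old mice.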